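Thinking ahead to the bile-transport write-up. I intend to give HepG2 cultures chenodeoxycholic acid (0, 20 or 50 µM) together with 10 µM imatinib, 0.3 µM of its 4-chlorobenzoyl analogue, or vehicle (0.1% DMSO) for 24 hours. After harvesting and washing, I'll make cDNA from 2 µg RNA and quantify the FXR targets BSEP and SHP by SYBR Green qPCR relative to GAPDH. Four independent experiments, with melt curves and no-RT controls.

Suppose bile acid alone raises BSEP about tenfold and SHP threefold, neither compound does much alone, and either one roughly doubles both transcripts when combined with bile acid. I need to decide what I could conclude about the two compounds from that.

Your combinations would give roughly twentyfold BSEP and sixfold SHP induction. Since neither compound does much alone, that is more than additive, and seeing it in two targets points to their shared regulator, FXR.

One possible trap is that both transcripts doubling is also what halving GAPDH would produce. However, GAPDH would have to come up a full cycle later specifically in the combinations, with both compounds, despite their very different doses. Combined toxicity could conceivably do that, but it is unlikely at these exposures. With a fixed 2 µg RNA input, your raw GAPDH Ct values will already show whether it happened.

The compounds might also raise intracellular bile acid by inhibiting its export. That would need a substantial increase in exposure, whereas HepG2 cells have little functional BSEP, and unconjugated chenodeoxycholic acid crosses membranes fairly readily from a large reservoir of medium. I would not make that the leading explanation. Your 20 and 50 µM groups will indicate how much extra bile acid a doubling would require.

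You could conclude that both compounds potentiate bile acid-induced expression of FXR target genes in HepG2 cells, with little agonist activity of their own at the doses tested. The analogue achieves a similar effect at about one thirty-third of the concentration, which suggests greater potency, although single doses cannot give a potency ratio because either could be on its plateau. The pattern is consistent with positive allosteric modulation of FXR, but claiming that mechanism would need evidence such as enhanced coactivator recruitment to purified, agonist-bound receptor. For the write-up, describe it as enhanced FXR target expression, since bile transport itself has not been measured.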